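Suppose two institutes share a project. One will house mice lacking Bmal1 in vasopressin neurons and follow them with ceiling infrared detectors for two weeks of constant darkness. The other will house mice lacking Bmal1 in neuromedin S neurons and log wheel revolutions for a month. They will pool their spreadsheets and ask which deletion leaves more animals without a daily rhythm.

That design could produce a winner even if the deletions had identical effects. In one vasopressin line, most knockouts run with a split, long-period pattern at first, then lose any detectable wheel rhythm some 10 to 20 days into darkness. The neuromedin S knockouts appear to fade similarly. Under motion detectors, however, most of the vasopressin knockouts seem to hold on to a faint rhythm.

You may be tempted to blame the wheel. That is possible, but so is a decline on every readout, disguised by different cohorts and scoring windows. Fortunately, you can design a fair comparison without knowing which.

Give both lines and their controls the same prior lighting, the same instrument and about four weeks of darkness. Compute each animal's periodogram over the final week, then compare the proportions still rhythmic. Findings vary from lab to lab, so each institute should also check its animals with and without wheels, keeping detectors over every cage. Pool only those records whose assay and timing match.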